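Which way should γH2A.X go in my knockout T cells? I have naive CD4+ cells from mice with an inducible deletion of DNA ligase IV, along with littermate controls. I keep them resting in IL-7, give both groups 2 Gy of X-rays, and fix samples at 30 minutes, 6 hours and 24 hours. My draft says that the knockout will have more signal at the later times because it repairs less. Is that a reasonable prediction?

Yes, it is. There is a setting where that reasoning fails, so it is worth seeing why yours differs. Healthy proliferating T cells stain brightly for γH2A.X, and deleting Apex1 can dim them even while abasic sites build up. Apex1 cuts the backbone at those sites, so its loss plausibly removes a source of signal, and the mutants also cycle less. Labs have had mixed results on that, so anyone deleting Apex1 should confirm the direction and measure the lesions separately.

Ligase IV, however, seals breaks. Your X-rays make the breaks directly, and both groups are resting, so there is no bright replication baseline to lose. Unjoined ends will keep the damage kinases active.

Go ahead as planned. Gate on live, cleaved caspase-3-negative singlets, since apoptotic DNA fragmentation can also produce staining. At each time, subtract the median intensity of unirradiated cells of the same genotype, then divide by the corrected 30-minute value. Expect controls to fall toward baseline and knockouts to retain more signal, which you can read as slower break repair.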